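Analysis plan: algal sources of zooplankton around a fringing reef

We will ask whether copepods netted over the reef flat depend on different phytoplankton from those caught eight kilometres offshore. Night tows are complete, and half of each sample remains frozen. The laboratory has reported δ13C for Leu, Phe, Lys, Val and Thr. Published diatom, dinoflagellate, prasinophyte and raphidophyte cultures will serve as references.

Standard practice would retain the common amino acids and cite the published classification accuracy, but that accuracy was achieved with Ile. These four groups tolerate omission of Lys, while omission of Ile leaves diatoms overlapping prasinophytes, the pair most likely to distinguish our sites.

We will therefore request Ile from the frozen material and validate the panel before assigning any copepods. Linear discriminant models will be fitted to the cultures using six amino acids and our current five. For each panel, we will subtract every sample's own mean and remove one redundant column, treating copepods identically. Pairwise leave-one-out errors will be reported, as the overlap has limited documentation and no established error rate.

If Ile is obtained, assignments will use all six. If it is not and the pair merges, we will compare individual centred values between sites instead, tentatively expecting higher Phe and lower Thr and Lys on the reef.

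Because the references exclude cyanobacteria, samples distant from every cluster will be flagged. Any assignments will be presented as resemblance only.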